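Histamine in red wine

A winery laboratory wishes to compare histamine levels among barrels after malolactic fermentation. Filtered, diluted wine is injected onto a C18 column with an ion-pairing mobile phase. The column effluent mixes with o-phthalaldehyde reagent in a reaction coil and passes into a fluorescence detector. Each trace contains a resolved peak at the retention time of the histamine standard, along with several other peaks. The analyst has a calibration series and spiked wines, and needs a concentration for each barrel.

Traces of this kind arise when native amines separate on the column and become fluorescent only after leaving it. Each retention time therefore belongs to an unlabelled compound.

The order of these operations matters. When histamine is labelled with 1-pyrenesulfonyl chloride before injection, it can form three products, apparently isomers, which the column separates. Their peaks must be located with a histamine-only standard and added together. In the winery's instrument, however, the reaction takes place downstream of the column. Whatever products form reach the detector together, so the ordinary single-peak calculation is correct. Adding other peaks would count other wine constituents as histamine.

Integrate the peak that matches the standard, and fit area against concentration for the calibration series. The concentration in wine is (area − intercept) ÷ slope, multiplied by the dilution factor. Dilute and reinject any sample above the calibrated range. Calculate recovery as the difference between spiked and unspiked results divided by the concentration added. If it meets the laboratory's limits, report the values and compare the barrels.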